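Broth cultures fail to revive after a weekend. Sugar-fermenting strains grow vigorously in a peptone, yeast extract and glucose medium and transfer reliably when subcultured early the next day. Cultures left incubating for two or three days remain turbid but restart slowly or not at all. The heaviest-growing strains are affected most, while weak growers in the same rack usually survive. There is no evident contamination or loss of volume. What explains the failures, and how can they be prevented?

The cultures are almost certainly being killed by their own acid. Glucose fermentation lowers the pH of this poorly buffered medium, and the strongest growers produce the most acid. Dead cells still scatter light, so the broth stays turbid. A pH below about 5 in failed cultures, with higher readings in survivors, would support this.

Reduce the glucose to 0.1 to 0.2% and buffer with about 50 mM phosphate or MOPS. If heavy growth is needed, keep the sugar and add about 1% sterile calcium carbonate instead. If your strains tolerate it, a more alkaline start also neutralises some acid, but it may not be enough for a whole weekend, so check with plate counts.

For weekends, the simplest fix is to refrigerate freshly grown cultures on Friday and subculture on Monday. Keep glycerol stocks at minus 80°C as a backup. To rescue a failing culture, pellet the cells and transfer them all into fresh buffered broth.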